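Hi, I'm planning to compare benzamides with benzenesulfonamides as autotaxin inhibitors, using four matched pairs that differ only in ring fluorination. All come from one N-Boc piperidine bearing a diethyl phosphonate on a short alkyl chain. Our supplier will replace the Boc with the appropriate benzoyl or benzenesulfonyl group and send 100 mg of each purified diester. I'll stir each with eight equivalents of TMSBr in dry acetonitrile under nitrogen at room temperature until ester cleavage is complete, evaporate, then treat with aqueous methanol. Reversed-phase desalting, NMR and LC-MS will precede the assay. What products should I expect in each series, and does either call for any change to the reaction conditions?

TMSBr should convert each diethyl phosphonate into its bis(trimethylsilyl) ester, releasing ethyl bromide, and aqueous methanol will then remove the silyl groups. Your comparison would be compromised if one series also lost its nitrogen substituent, most plausibly through HBr formed from stray moisture or during the quench.

Arenesulfonamides of secondary amines can be cleaved by HBr, but that normally takes concentrated acid, usually with heat or a scavenger such as phenol. Tertiary benzamides likewise generally need prolonged heating in aqueous acid. The amide oxygen may be reversibly silylated or protonated, but workup returns the amide. A neighbouring phosphonic acid could conceivably assist its hydrolysis if the chain is at C2, while that is geometrically implausible from C3 or C4. Even at C2, the phosphonate stays esterified during the dry reaction, and evaporating the excess TMSBr first leaves only a mild, room-temperature exposure to aqueous acid.

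Ring fluorination should not change this. Aryl C–F bonds withstand TMSBr, and even fluorines activated by a sulfonyl group need a better nucleophile than bromide or acidic methanol for displacement. The rings are also too remote from phosphorus to affect dealkylation much.

Residual monoethyl ester could make a compound look falsely weak, but eight equivalents is four times the stoichiometric requirement, and you are running to completion. Your NMR and LC-MS would readily reveal either the monoester, 28 mass units above the product, or any free piperidine before the assay.

Expect the N-benzoylpiperidine alkylphosphonic acids in one series and the N-benzenesulfonylpiperidine alkylphosphonic acids in the other, each 56 mass units below its diester, with the fluorines and P–C bond intact. There is little risk of either linkage failing under these conditions, so run both series as planned.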